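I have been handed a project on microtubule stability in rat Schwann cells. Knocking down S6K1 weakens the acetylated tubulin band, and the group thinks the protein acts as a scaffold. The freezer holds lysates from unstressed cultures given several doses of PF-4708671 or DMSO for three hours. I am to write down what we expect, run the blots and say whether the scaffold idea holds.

My first instinct is to predict no change, since an inhibited scaffold is still there. But in what state is it there? This compound stops catalysis while driving Thr389 phosphorylation up. Stress that suppresses mTORC1 brings both down, and generally increases acetylation. If the useful scaffold is dephosphorylated S6K1 in the cytoplasm, the drug would drain that pool and look rather like knockdown.

So I will predict less acetylation with increasing dose. I cannot put a number on it, and the support is narrow enough that Schwann cells need their own check, including a time course near 10 µM.

I need phospho-S6 over total S6 to confirm inhibition, and phospho-Thr389 over total S6K1 to see whether that site rises. Then I will divide each sample's acetylated-to-total tubulin ratio by the DMSO ratio.

Would values below one sink the scaffold idea? No, because I changed activity and phosphorylation together. I should request kinase-dead and Thr389 variants for rescue, and treat S6K1-deficient cells to look for off-target effects.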